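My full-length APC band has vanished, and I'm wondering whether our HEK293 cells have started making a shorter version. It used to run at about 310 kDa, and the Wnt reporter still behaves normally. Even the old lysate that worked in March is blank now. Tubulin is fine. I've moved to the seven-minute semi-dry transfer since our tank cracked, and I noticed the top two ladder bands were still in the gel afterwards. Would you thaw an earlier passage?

I wouldn't thaw anything yet, because this is almost certainly the transfer. Your March lysate has failed too, and if the top ladder bands stayed in the gel, so did APC.

- Ideally, borrow a tank and transfer overnight at 30 V and 4°C onto 0.45 µm PVDF, in Tris-glycine with 10% methanol and 0.05% SDS.
- If you must use semi-dry, choose the high molecular weight program and extend it to 15 to 30 minutes, within the instrument's limits.
- Either way, a 3 to 8% Tris-acetate gel releases large proteins more easily.

Run March and fresh lysates together, then Coomassie stain the transferred gel. If it has cleared but both lanes are blank, try fresh antibody. Thaw cells only if the band returns in the March lysate alone.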